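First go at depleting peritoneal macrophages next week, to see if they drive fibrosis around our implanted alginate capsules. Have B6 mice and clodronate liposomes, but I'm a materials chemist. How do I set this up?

I'd deplete before implantation and maintain it for a two-week pilot. Check that your animal protocol covers this, and get an experienced colleague to help with injections and flow cytometry.

1. Give capsules to three groups of six to eight mice, treated with clodronate liposomes, PBS liposomes or saline. Use one endotoxin-tested capsule batch that you know causes fibrosis.
2. Bring the liposomes to room temperature and invert before each injection, as they settle. Never freeze or sonicate them.
3. Inject 200 µl i.p. of the usual 5 mg/ml stock three days before implantation, then 100 µl every four to five days.
4. On implantation day, lavage three extra mice per liposome group with 5 ml cold PBS containing 2 mM EDTA. Look for at least 90% fewer CD11b-positive, F4/80-high cells.
5. Keep surgery strictly aseptic and weigh daily, since depleted mice handle infection poorly.
6. Retrieve capsules at day 14, including stuck ones, which are often the most fibrotic. Score overgrowth blind and stain for collagen and alpha smooth muscle actin.

This regimen also hits liver and spleen macrophages and incoming monocytes, so it tests macrophages generally. To test the original cavity residents, give a single 12.5 µl dose, made up to 250 µl with PBS, eight days before implantation, which lets monocytes recover. Even this removes most liver macrophages and probably some in the omentum (abdominal fat that sticks to capsules). So return 100,000 to 200,000 purified CD45.1-marked cavity macrophages to half the depleted mice at implantation, and see whether fibrosis returns. Check where they settle, as some enter the omentum.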